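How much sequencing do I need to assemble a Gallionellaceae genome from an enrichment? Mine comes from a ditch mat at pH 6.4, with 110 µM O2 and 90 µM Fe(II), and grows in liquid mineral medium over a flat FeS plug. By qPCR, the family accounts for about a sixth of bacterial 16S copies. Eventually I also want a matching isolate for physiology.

Improve the enrichment before buying reads. Your oxidizers probably sink with their rust onto the FeS, where there is hardly any oxygen. Restart from diluted mat in tubes with a plain agarose base and an FeS plug slanted along one side, leaving an FeS-free shelf for settling cells. Add liquid matched to the ditch's major ions, with an air headspace. In uninoculated tubes, confirm that shelf O2 and Fe(II) approach your ditch readings. Harvest the shelf, repeat the qPCR and then budget your sequencing, remembering that 16S ratios are not cell fractions.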